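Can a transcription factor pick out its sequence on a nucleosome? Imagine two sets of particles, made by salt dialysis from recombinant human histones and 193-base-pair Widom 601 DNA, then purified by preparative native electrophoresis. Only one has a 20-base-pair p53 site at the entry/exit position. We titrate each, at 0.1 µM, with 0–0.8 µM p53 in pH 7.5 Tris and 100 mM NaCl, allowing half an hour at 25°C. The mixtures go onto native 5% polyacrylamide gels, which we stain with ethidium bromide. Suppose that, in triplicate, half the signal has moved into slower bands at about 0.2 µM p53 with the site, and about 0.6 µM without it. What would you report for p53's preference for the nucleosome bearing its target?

Ethidium bromide reports where the DNA is, so a slower band does not itself tell us that histones are present. Since p53 binds its site well on naked DNA, we should consider whether histone-free DNA could account for the earlier shift.

It would take a lot of it, because we are measuring movement of half the signal. Preparative electrophoresis separates nucleosomes from free DNA, and any remainder would run as its own faster band in the lane without p53. Even allowing for brighter staining of naked DNA, a trace contaminant could not supply half the signal or deplete the nucleosome band.

The alternative is that the particles fall apart during incubation. However, Widom 601 nucleosomes at 0.1 µM in 100 mM NaCl are stable for far longer than half an hour at 25°C, and we have added no remodeller or histone chaperone. At the entry/exit position, p53 can reach its site through transient unwrapping of the DNA end, with the octamer staying in place. We can therefore reasonably read the shifted material as p53 bound to nucleosomes.

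We then compare the midpoints, 0.6 µM without the site and 0.2 µM with it, which differ by a factor of three. These are total p53 concentrations, and the 0.1 µM nucleosome takes up an appreciable share of the protein, so we quote them as half-shift values. The ratio of true dissociation constants could be larger.

We would report that p53 recognizes its target at the nucleosome's entry/exit position, with an apparent preference of about threefold, and that it also binds nucleosomes lacking the site at higher concentrations.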